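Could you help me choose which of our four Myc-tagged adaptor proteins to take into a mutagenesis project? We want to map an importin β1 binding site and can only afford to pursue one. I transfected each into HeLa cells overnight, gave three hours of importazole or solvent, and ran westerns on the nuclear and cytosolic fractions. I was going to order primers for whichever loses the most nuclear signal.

Hold the order, because importazole can reduce a transfected protein's total level, and your winner might simply be the most depleted. Repeat alongside a non-nuclear Myc construct driven by the same promoter to gauge that decline. For each adaptor, divide the proportion of nuclear signal retained by the proportion of cytosolic signal retained. Pursue one that scores consistently below one, with nuclear signal above background and no matching nuclear loss in the control. A fading cytosolic band does not disqualify it. Depletion varies between labs and proteins, so compare treated and solvent whole lysates for all five constructs.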